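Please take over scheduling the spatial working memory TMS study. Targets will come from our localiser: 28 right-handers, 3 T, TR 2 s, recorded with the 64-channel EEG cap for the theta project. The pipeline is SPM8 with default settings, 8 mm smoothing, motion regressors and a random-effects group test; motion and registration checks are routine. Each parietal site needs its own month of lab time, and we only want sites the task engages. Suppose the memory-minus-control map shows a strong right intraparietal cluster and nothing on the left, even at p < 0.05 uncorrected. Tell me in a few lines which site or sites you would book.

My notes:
Right intraparietal looks easy to justify, given a strong random-effects cluster where spatial working memory should put one. The month at stake is the left. Right dominance is plausible in right-handers, but these tasks usually recruit both sides, and with 28 people I would expect at least a weak left patch at 0.05 uncorrected. A complete blank makes me wonder what reached the test.

The control task could subtract out shared left activity, for instance from response preparation. That would be a real lack of memory-specific engagement, and a fair reason not to book. Anatomical variation could dilute a cluster, but 8 mm smoothing and such a lenient threshold should leave something. Motion and registration are already checked, and would hardly erase one side so neatly.

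The cap bothers me more. Electrodes and bundled leads can darken the images beneath them by disturbing the static and radiofrequency fields, and superficial parietal cortex is close by. Modest darkening would normally just cost some sensitivity. However, SPM8 by default discards voxels below 80 percent of its global mean signal, and the group model keeps only voxels present in everybody. One participant with a dim patch over the left sulcus could remove it for all 28. It would then appear empty at any threshold, while the realignment and registration looked perfectly good. I don't know that this happened, but the map alone cannot distinguish an untested region from an inactive one.

I'll book the right intraparietal site now, with good confidence, and leave the left undecided until I have overlaid the group mask.img on that sulcus, which takes minutes. If it is covered, I'll accept the negative and book right only. If there is a hole, I'll rerun the first-level and group models with a lower masking threshold and an explicit brain mask, and give the left its month only if a convincing effect emerges.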